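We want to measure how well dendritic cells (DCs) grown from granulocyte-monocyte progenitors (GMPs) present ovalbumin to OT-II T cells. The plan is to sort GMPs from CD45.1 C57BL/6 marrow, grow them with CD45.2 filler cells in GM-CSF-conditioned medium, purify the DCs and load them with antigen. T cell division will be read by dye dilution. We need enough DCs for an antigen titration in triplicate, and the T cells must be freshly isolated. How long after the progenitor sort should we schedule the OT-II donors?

The DC count in a well is the number made so far minus the number lost, so a harvest samples one point on a curve that changes with time. In this culture system, the starting progenitor sets where that curve peaks. Monocyte-dendritic cell progenitors (MDPs) reach their peak within a week, and GMPs reach theirs after the second week.

It follows that the customary day 7 harvest, which suits MDPs, samples GMPs long before their best output. A productive culture would look poor and could leave the titration short of cells. Day 9 is still too early. The lag also persists when the input is doubled or the fillers are left out, so neither change brings the date forward.

The assay must therefore be scheduled around a culture of about three weeks.

1. Seed 500 GMPs with 50,000 congenically distinct marrow fillers per well of a 48-well plate.
2. Use DMEM-based medium with 7% fetal bovine serum and 3% GM-CSF-conditioned medium.
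3. Replace half with fresh GM-CSF medium every three to four days, even if DCs are scarce at one week.
4. On day 21, sort live CD45.1+ CD11c+ MHC II-high cells. The congenic marker excludes DCs made by the fillers.
5. Count the DCs, load them with ovalbumin and add freshly isolated OT-II cells.

If you add MDP-derived DCs as a comparator, include some from cultures of the same age. Otherwise, a difference in T cell division could reflect either origin or time in culture.

Is day 21 certain to give the largest possible harvest? No, because the exact peak day isn't established. What you can rely on, with C57BL/6-background cells in this medium, is that GMP output peaks after the second week and that day 21 is a workable time to collect it. Schedule the OT-II donors for three weeks after the progenitor sort.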